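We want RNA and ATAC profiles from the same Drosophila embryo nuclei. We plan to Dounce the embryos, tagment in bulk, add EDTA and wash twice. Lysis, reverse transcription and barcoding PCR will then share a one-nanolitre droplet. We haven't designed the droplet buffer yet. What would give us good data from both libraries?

Notice that an enzyme from one step may accompany its substrate into the next. Given time and suitable conditions, it will keep working. Secreted ACE2, a protein-trimming enzyme, probably chews off its own purification tag this way during culture.

Your buffer must contain magnesium, which could reawaken Tn5, and leftover adapters could serve as primers. In mouse fibroblasts, 4 mM MgCl₂ gives more RNA than 2 mM but a smaller share of ATAC reads in peaks, apparently by these routes. I would suspect the same in flies.

Start with 4 mM, plus 1 µM unamplifiable decoy DNA and 0.5 µM 3′-blocked adapter-complementary oligonucleotide, all final and premixed before encapsulation. Run unsupplemented 2 and 4 mM controls at matched depth. If the rescue transfers, your share in peaks should approach the 2 mM control with no RNA penalty.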